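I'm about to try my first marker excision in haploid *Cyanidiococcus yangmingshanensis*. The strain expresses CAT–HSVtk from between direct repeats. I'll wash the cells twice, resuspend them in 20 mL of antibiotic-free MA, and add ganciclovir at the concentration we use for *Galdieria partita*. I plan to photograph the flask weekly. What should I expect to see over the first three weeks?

People often worry that leftover chloramphenicol will kill the recombinants, but your washes and fresh medium deal with that.

I'd focus on your having taken the drug from another genus. A marker that is lethal with a given compound in one host can be nearly harmless with it in the next, and then growth says nothing about who has lost the marker.

So expect a flask that gets steadily greener, a little slower than an untreated one. Ganciclovir works in *Galdieria* but scarcely restrains CAT–HSVtk *Cyanidiococcus*, and we don't know why. You could mistake that growth for efficient excision when nearly all the cells still have the cassette.

Replace it with 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU), and set up wild-type and drug-free flasks alongside. Your day 7 photograph should then show a mostly dead marked culture beside living wild type. Don't throw it away, because marker-free cells grow out at around day 21. Clone those, and confirm the loss by PCR and renewed chloramphenicol sensitivity.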